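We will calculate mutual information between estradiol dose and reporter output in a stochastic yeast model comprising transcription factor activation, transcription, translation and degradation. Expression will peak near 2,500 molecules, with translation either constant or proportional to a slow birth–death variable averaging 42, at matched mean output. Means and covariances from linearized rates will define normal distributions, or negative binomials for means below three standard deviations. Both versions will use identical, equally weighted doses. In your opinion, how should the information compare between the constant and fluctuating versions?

I first ask what the added variable does besides setting the translation rate. With a birth–death mean of 42, its coefficient of variation is about 15%. Because it is slow, the protein follows it without much averaging, and because it is independent of dose, it adds spread without adding signal. Counting noise at 2,500 molecules is only 2%, or roughly 7% with bursts of ten proteins, so this is a substantial addition.

Could the approximations create the difference? Linearization drops the product of the transcript and translation-factor fluctuations, but that omits only about one forty-second of the transcript-derived variance. A Poisson variable averaging 42 is nearly normal, and the negative binomial handles the skewed, low-output cases without assigning negative counts. Two moments could miss bimodality, but the model describes no feedback or slow promoter switching to produce it. These errors might shift the values slightly, but I see no reason for them to reverse the ordering.

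With means and dose weights matched, I expect the constant version to carry more mutual information. Fluctuating translation makes neighbouring doses overlap more, especially at high expression. The loss in bits depends on the dose spacing and the existing transcriptional noise.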